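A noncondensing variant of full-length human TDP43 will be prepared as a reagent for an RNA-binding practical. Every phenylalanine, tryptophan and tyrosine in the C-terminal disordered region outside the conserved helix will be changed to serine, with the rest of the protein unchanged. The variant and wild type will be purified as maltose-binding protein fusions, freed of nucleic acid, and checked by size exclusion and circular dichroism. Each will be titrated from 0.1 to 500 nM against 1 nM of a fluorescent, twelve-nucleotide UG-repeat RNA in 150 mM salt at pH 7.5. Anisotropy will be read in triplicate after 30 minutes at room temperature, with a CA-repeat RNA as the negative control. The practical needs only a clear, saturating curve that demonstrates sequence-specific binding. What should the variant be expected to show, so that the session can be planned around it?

Recognition of UG repeats by TDP43 comes from its two RNA recognition motifs, which lie outside the mutated region. The aromatic residues that stack against the bases are therefore retained. The substitutions remove contacts that promote condensation, and replacing them with serine adds no charge and disrupts no folded core. Circular dichroism could miss a subtle local defect, but the design gives little reason to suspect one.

The more serious question is whether the binding signal depends on self-association. On long RNAs, the C-terminal region helps neighboring TDP43 molecules assemble cooperatively, so a noncondensing variant could bind those targets less well. A twelve-nucleotide repeat, however, is about the length that one pair of motifs occupies, leaving little opportunity for such cooperation. Nor does the readout need an assembly. A single fusion protein of nearly 90 kDa binding an RNA of about 4 kDa should slow its tumbling enough to give a clear rise in anisotropy. Wild type might reach a different plateau if it associates at the highest concentrations, but that would not spoil the variant's curve.

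The concentration range also suits the interaction. Affinity for this kind of repeat is expected to lie in the low nanomolar to tens of nanomolar range at physiological salt, so 500 nM should approach saturation even after a severalfold loss of activity. If binding is very tight, the 1 nM probe will deplete free protein and complicate an exact dissociation constant, which the practical does not require. Thirty minutes should be adequate for equilibration. Removal of nucleic acid addresses blocked binding sites, size exclusion addresses aggregates, and the CA repeat would expose binding to the dye or to RNA in general.

The variant can be expected, with high confidence, to give a clear, saturating curve on the UG repeat, broadly like that of wild type, with little response to the CA repeat. The exact midpoint is less predictable and does not affect the lesson. The session can be planned around that result without modification.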